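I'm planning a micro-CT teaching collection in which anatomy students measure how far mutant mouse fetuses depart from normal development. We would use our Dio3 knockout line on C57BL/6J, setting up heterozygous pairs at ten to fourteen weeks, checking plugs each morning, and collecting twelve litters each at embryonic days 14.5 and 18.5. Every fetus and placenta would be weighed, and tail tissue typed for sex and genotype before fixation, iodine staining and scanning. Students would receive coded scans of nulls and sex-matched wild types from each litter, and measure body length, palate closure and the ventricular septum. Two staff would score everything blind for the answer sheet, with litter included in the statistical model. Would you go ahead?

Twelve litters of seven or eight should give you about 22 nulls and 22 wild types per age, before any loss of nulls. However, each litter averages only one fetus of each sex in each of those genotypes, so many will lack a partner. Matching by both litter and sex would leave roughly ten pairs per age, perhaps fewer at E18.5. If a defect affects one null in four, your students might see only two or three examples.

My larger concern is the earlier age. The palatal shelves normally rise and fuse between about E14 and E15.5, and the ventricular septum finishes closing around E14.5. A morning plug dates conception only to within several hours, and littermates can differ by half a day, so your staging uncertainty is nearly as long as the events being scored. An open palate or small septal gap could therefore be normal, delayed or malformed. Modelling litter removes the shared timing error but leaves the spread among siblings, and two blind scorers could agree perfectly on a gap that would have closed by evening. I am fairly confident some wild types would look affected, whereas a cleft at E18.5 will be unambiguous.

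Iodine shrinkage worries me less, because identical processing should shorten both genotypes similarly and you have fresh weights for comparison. The reference animals need more thought. Could the mutation affect a fetus that does not carry it? Dio3 inactivates thyroid hormone in the uterus and placenta, and each of your wild types develops in a heterozygous mother beside mutant siblings. Its growth and closure times could therefore be shifted too. I cannot tell by how much, but anything shared by the litter cancels out of a littermate comparison, and neither blinding nor more intercross litters would reveal it. Students could end up treating an affected fetus as normal.

I would go ahead only with concurrent wild-type by wild-type matings at both ages, using breeders from the same colony matched for age and parity. Keep the two wild-type groups separate. Nulls against littermates then show the effect of fetal genotype, while comparing the wild-type groups shows the effect of the cross, with the dam as the replicate. Scan every null and wild type to preserve numbers, and record E14.5 openings as stages of closure, reserving diagnoses for E18.5.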